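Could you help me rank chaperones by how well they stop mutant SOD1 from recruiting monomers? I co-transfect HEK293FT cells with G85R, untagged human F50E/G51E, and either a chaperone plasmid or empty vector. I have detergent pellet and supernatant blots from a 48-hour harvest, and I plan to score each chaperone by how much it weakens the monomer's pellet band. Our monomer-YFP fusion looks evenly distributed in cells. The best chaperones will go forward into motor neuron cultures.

Before ranking anything, find out whether that band depends on G85R. Untagged F50E/G51E becomes roughly as insoluble as A4V on its own after 48 hours in these cells. Your top chaperone might simply keep the monomer soluble while doing nothing to recruitment. The YFP images cannot exclude this, since a protein can look diffuse and still pellet.

1. Start with the most important control. Express the untagged monomer without G85R, matching the screen's cells, expression level, harvest time and detergent. Include wild-type and A4V standards.
2. Calculate an aggregation index for each as pellet signal divided by supernatant signal. Treat pelleting as a recruitment readout only if the monomer's index is near wild type.
3. If it is high, try less plasmid or other interface substitutions. Neither is a proven remedy, so measure the baseline again and confirm that any new variant fails to dimerize.
4. If it stays high, measure indices with and without G85R at 24 and 48 hours, for empty vector and each chaperone. Do not subtract a fixed background. The monomer and G85R can reduce each other's insolubility early, although both pellet later. Even a G85R-dependent change does not prove shared aggregates.
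5. Test association separately with fluorescent fusions. Apply 0.1% saponin for 30 minutes before fixation and score monomer retained in mutant inclusions. Keep the human monomer, whose fusions wash out when alone, because mouse versions form their own inclusions.
6. Express each fusion alone and swap the tags. RFP-tagged monomer can join YFP-tagged mutant inclusions while the reverse pairing shows little recruitment. Avoid TurboRFP, which drives even wild type into inclusions. Count tag-dependent results as inconclusive.

Rank chaperones as recruitment blockers only where these checks support it. Otherwise, describe the ranking as one of effects on overexpressed monomer insolubility, which may not carry over to physiological levels in neurons.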